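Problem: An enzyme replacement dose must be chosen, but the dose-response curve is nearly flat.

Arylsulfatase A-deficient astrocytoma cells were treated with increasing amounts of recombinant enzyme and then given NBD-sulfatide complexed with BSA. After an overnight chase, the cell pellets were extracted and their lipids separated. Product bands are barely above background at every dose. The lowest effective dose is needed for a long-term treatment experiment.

Likely causes: Too little substrate entered, and most of the product was discarded with the medium. This curve cannot support a dose choice.

Remedy:

1. Replace BSA with FuGENE HD, a cationic reagent that delivers roughly three to four times as much of this negatively charged lipid. Other transfection reagents are not equivalent.
2. Per subconfluent 35 mm dish, take up 5 nmol dry NBD-sulfatide in 1.5 µL methanol and combine with 1.5 µL reagent.
3. Load in medium lacking phenol red for 6 hours at 37 °C. Wash, then chase for 18 hours.
4. Save the chase medium and pass it through conditioned C18. Rinse with 4 mM HCl, elute with 1:1 chloroform/methanol, and dry.
5. Redissolve, separate by TLC in 190:9:1 chloroform/methanol/acetic acid, and identify products against standards.
6. Rebuild the curve from exported products. Untreated deficient cells should release almost none.

Caution: The delivery advantage is thinly documented. Pilot the complexing time, serum content and reagent ratio alongside BSA, checking survival and uptake per milligram of protein.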